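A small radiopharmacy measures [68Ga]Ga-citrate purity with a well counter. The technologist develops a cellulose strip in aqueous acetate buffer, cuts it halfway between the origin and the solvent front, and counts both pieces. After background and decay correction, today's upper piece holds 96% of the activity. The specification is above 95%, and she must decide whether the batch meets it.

Question 1. Does this count establish that the batch passes?

It does not. Under these conditions, uncomplexed gallium can form one band around Rf 0.2 and another around 0.95, alongside the product. The upper piece may therefore contain impurity, and moving the cut cannot separate bands that coincide.

Question 2. How should she obtain a dependable figure?

She should develop iTLC-SG in the acetate buffer, placing uncomplexed gallium around 0.1 and product around 0.9. After cutting at 0.5, she calculates 100 × upper / (upper + lower) from corrected counts. A second iTLC-SG strip, developed in acid-citrate-dextrose solution A, carries both species upwards, so its origin percentage measures colloid. That amount is already included in the first strip's lower piece.

Question 3. Given that laboratories disagree about this behaviour, how can she check her materials?

She should run generator eluate alone in acetate on each support and count short segments. Activity in the product zone disqualifies that system. If iTLC-SG also fails, she can try it with methanol/acetic acid (9:1) and repeat the control.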